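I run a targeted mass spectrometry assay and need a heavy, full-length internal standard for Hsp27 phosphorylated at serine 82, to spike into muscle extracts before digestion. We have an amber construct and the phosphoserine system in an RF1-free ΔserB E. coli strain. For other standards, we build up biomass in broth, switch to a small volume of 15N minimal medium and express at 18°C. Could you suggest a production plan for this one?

Skip the biomass transfer. With RF1 absent, it gives plentiful protein, but as much as 90% may carry an ordinary amino acid at position 82. Counting that as phosphorylated standard would inflate your muscle results.

Start with a hundredfold dilution straight into complete 15N medium, add IPTG near OD600 0.7 and express at 37°C, cooling towards 25°C only if the protein is insoluble. Aim for 80–90% occupancy. That range is not established for every site, so quantify it by Phos-tag, verify the intact mass and correct your spike concentration.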